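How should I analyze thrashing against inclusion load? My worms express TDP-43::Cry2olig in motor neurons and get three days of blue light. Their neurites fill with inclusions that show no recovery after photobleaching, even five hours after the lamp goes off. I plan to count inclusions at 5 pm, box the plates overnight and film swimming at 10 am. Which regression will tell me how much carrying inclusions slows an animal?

Change the schedule before choosing a regression, because your swimmers may have few inclusions left. These structures can stay immobile through six dark hours yet dissolve at around twelve, with fluorescence eventually becoming mainly nuclear. Photobleaching misses such slow loss: a six-hour half-life removes only about 0.2% per minute.

Shift illumination to end that morning, film immediately and finish within six hours. Image siblings during filming to confirm the load.

The twelve-hour estimate is qualitative and results differ between labs, so measure your own window. Image separate cohorts after 0, 1, 6, 12, 16 and 24 dark hours, since blue imaging light can reactivate Cry2olig, and run Cry2olig-only worms alongside. Count inclusions along the first 20 micrometers of neurite and calculate R(t) = [N(t) − D(t)] / [N(0) − D(0)], where N and D are mean counts in illuminated and age-matched unlit worms. Collect regression data while R is near one.

Also film unlit fusion worms and illuminated Cry2olig-only worms, as both can move poorly. Your original schedule would test recovery, where slow swimming could reflect earlier damage.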